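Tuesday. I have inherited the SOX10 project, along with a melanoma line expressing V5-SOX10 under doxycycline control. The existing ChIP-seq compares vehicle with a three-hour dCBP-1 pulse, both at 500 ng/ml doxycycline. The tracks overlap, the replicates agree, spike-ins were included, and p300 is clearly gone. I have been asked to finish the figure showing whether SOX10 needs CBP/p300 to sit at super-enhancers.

What I cannot find is a V5 blot. None of those controls tells me how much SOX10 the nuclei held, and even a short degrader pulse can drive an inducible construct harder. More SOX10 binding less well could give exactly these tracks, with the spike-ins behaving perfectly. I should not assume that happened, as the precedent is one cell line and the masking is an inference.

So I will start with a quantitative nuclear V5 blot, keeping the original timing. If the lanes agree, the doses can stay. If the treated lane is stronger, could I just divide the tracks by the difference? No, because these sites might be saturated or bound cooperatively. I will have to step doxycycline down under dCBP-1 until V5 matches vehicle at 500 ng/ml, then repeat the ChIP, saving cells to verify V5, CBP and p300.

I will compare regions with high and low p300 before induction, and follow up with an inhibitor, also expression-checked. For now, my legend can say only that signal was unchanged at the same inducer dose.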